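Features used to recognize one group often turn up in others once the sampling widens. Several genes used to detect bacterial bile acid conversion appear in stool from people with short bowel syndrome even when the products are nearly absent. Bacteria lacking the pathway probably contribute similar genes. The false call recurs in patient after patient, so consistency offers no assurance that the right thing is being counted.

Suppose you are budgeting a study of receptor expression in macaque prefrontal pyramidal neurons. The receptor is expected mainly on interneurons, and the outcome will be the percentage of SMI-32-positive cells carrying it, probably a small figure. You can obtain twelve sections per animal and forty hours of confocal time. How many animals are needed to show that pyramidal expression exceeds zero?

This calculation assumes that one identifier selects one population. If it selects two, replication only makes the wrong estimate more precise.

- The shared genes correspond to SMI-32.
- True pathway carriers correspond to pyramidal neurons.
- The other bacteria correspond to large multipolar SMI-32-positive neurons, probably interneurons.

Those neurons could lift the percentage above zero in every animal without any pyramidal expression.

Settle identity before sample size, and meanwhile avoid even "putatively pyramidal." Spend the first confocal hours tracing double-labeled dendrites, requiring a pyramidal soma and a dominant apical dendrite oriented to the pia. Reserve sections from the same area for receptor plus neurogranin, using an unchanged receptor protocol. Calculate animal numbers only if both checks support pyramidal expression, and base the calculation on verified cells.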